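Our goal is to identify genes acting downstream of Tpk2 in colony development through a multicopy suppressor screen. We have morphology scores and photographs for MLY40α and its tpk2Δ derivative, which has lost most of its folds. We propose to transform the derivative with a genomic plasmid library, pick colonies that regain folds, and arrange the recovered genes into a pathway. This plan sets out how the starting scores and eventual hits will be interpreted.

The screen depends on knowing what is being suppressed, so we will establish that first. MLY40α carries a RIM15 nonsense mutation, 1216G>T, which its partner MLY41a does not. The mutation has little visible effect until combined with a deletion such as tpk2Δ or mga1Δ, each weak alone. Our parental comparison therefore overstates the need for Tpk2. A plasmid could restore folds by supplying or bypassing Rim15, and we would wrongly place its gene downstream of Tpk2.

1. We will sequence RIM15 in the screening strain and both parents, and examine available genome data for other truncating changes. Until then, the derivative counts as a double mutant.
2. We will construct tpk2Δ in verified MLY41a, or in a repaired and resequenced MLY40α.
3. We will cross this knockout to a differently marked rim15Δ of the same lineage, dissect tetrads, and retain several segregants of all four genotypes in each mating type.
4. All will grow together on yeast extract and peptone agar with 0.5% glucose, with coded plates graded on day six. Comparisons will use haploids of one mating type at a time, because MATα modestly reduces complexity independently and diploids are mostly smooth.
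5. With loss L defined as wild-type score minus mutant score, we will calculate L(double) − L(tpk2Δ) − L(rim15Δ). A positive value suggests synergy. The grades are ordinal and the prior evidence is qualitative, so this is approximate. The natural stop is also typically milder than rim15Δ.
6. We will restore RIM15 in the original derivative, expecting the mild single-deletion phenotype.

The screen will use the RIM15⁺ knockout only if a blinded scorer can reliably distinguish it from its parent, which may well prove impossible. Otherwise we will screen the double mutant and describe the hits as suppressors of the combined defect. Inserts containing TPK2 or RIM15 will count as complementation. Other hits will be retested against empty vector in all four genotypes before we propose any pathway position.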